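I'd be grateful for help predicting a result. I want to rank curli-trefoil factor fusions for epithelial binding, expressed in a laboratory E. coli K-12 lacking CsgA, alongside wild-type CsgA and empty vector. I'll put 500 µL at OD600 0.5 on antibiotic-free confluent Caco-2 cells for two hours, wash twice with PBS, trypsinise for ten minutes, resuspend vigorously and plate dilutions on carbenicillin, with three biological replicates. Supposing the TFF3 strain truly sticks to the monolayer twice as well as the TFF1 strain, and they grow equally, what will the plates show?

The TFF3 plates should show roughly twice as many colonies as the TFF1 plates at the same dilution. Wild-type CsgA and empty vector will show how much binding comes from curli alone and from the bacterial surface.

Washing removes most free bacteria, trypsin releases the monolayer with those attached, and carbenicillin selects your plasmid-bearing cells. With equal inocula and growth, the counts follow how many stuck.

Bacteria inside Caco-2 cells could also contribute colonies, but to distort a twofold difference they would have to be a substantial share of those recovered. Laboratory K-12 is essentially non-invasive, and although curli can promote some uptake, over two hours the internalised fraction should be small beside the surface population. Those bacteria also had to attach first, so counting them would not upset the ranking.

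Count plates with about 30–300 colonies and express recovery as a fraction of each plated inoculum. Individual replicates will scatter around twofold, but TFF3 should come out ahead on average.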